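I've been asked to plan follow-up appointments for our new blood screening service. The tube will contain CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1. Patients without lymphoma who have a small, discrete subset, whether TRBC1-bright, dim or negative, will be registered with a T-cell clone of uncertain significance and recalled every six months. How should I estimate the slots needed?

My estimate inherits the entry rule, which treats an in-between reading as a definite identity. A probe for one of two types can't say whether weakly stained cells are one type or a mixture, and repeating it leaves the same ambiguity.

With TRBC1 alone, spurious dim subsets are common even in benign blood, for unknown reasons. I would be booking recurring visits for people who may have no clone.

So dim-only cases go on an indeterminate list, with one resolving test budgeted for each. That means TRBC1 and TRBC2 together, an αβ gate drawn on other markers, and at least 200 gated events. Subject to local verification, a TRBC2:TRBC1 ratio under 0.18 or over 5.7 shows restriction. I'll allow two slots a year only for patients whose restriction has been demonstrated.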